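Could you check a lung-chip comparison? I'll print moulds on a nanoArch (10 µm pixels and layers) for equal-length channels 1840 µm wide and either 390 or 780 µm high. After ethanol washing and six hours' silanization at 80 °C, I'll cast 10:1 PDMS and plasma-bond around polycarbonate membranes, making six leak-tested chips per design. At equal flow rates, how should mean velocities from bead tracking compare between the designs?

I start with what the beads report, which is the local fluid speed. Averaged over the cross-section, that must equal flow rate divided by area. The areas here are about 0.72 and 1.44 mm², so the shallow channel should run twice as fast.

Could printing error hide that? The heights correspond to 39 and 78 layers, and the width to 184 pixels. If I allow a rough error of one or two layers in each height, even in opposing directions, the ratio stays between about 1.85 and 2.15. PDMS shrinkage of a percent or two affects both designs alike. For the velocities to come out equal, the cross-sections would have to be essentially equal, requiring errors of hundreds of micrometres. I don't find that credible for this printer.

I also wonder whether the tracked beads represent the whole section. Beads near walls move slowly, while those in the centre exceed the mean, and the peak-to-mean ratio differs a little between these shapes. Tracking only the centreline would give a ratio of roughly 1.8, so even that shortcut would preserve most of the contrast. Sampling suspended beads across width and depth, and averaging by position, gives the true mean.

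Finally, the membrane is porous, so I consider fluid escaping into the opposite channel. With that channel filled and its ports closed, or both sides perfused at matched pressures, there is little net crossflow, and nothing here suggests the large diversion needed to erase a twofold difference.

I therefore expect mean velocity in the 390 µm channels to be about twice that in the 780 µm channels. For each 1 µL/min of flow, that is approximately 23 versus 12 µm/s, with fabrication error probably shifting the ratio by only a few percent.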